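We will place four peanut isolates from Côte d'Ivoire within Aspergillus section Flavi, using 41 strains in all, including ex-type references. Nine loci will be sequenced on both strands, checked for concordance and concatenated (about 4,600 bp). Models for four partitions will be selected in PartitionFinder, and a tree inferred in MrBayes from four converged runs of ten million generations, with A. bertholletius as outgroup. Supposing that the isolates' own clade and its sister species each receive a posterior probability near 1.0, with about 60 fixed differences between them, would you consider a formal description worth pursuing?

Let's start with what 60 differences in 4,600 bases means: about 1.3% divergence, which is substantial among close relatives in section Flavi. Could the grouping be peculiar to MrBayes? Posteriors can be overconfident, but methods mostly disagree where a few conflicting sites decide a short branch. We have dozens of fixed differences and a concordance check, so likelihood or parsimony should recover the same groups.

Next we ask what else separates our isolates from the references. Any deposited sequences come from other laboratories, so their errors won't cancel ours. However, we read both strands, and stray miscalls would hardly produce 60 consistent differences.

Our isolates also share a host and country, so they could be near-clones, making some differences look fixed when wider sampling would show variation. To erase the gap, though, the sister species would need to be very diverse and poorly sampled. That could trim our count, but is unlikely to remove a separation supported across loci.

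So yes, we should pursue a formal description. We would show the individual gene trees and within-species distances, confirm that no existing name or synonym covers the clade, add morphology, growth and extrolite profiles, and deposit a holotype and ex-type cultures.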